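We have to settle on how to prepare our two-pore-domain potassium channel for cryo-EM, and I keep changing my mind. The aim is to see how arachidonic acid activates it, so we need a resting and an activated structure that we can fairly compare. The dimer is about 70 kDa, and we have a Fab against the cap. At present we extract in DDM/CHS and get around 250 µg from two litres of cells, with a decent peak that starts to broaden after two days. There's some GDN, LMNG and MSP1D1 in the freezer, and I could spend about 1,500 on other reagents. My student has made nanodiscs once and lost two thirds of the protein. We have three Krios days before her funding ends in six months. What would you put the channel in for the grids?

I'd use nanodiscs, with GDN as the backup. Arachidonic acid acts on these channels from the bilayer, and in detergent an unchanged structure would be hard to interpret. Even a one-third yield leaves about 80 µg, enough for roughly ten grids at 2 to 3 mg/mL with Fab.

Spend the money on lipids, fresh arachidonic acid and more cells. Reconstitute on the day of purification, straight after affinity elution. Start with MSP1D1 and POPC:POPE:POPG at 2:1:1, testing channel dimer:MSP:lipid near 1:5:250 on 20 µg portions. Add Bio-Beads in stages overnight at 4 °C, then excess Fab, and run gel filtration once. Try MSP1E3D1 if recovery is poor or the small disc seems to restrict gating.

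Also try a small extraction without CHS, and leave it out if the peak holds up. Carried-over CHS might lodge in the channel's lateral openings or compete with arachidonic acid through its carboxylate, making your two structures look alike.

Split one batch of discs between vehicle and arachidonic acid, starting near 100 µM. Add it shortly before freezing and always after removing the Bio-Beads, which adsorb it. Keep potassium identical, and check by patching or flux assay that your construct still activates with Fab bound.

Screen elsewhere, then give each state one Krios day and hold the third in reserve. If you have no usable discs by week eight, exchange into GDN and freeze both conditions the same day.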